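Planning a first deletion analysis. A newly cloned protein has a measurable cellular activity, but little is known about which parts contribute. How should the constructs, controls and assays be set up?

Start with about six to ten constructs cut at predicted domain boundaries, and compare them with the full-length protein in cells that lack it. Choose boundaries using AlphaFold, InterPro and an alignment of homologues, cutting in poorly conserved linkers and leaving a few spare residues beside each domain. Make two or three truncations from each end, including ones that leave each half on its own, plus single-domain deletions bridged by a short glycine-serine linker where needed. Keep any signal peptide or membrane anchor unless you are testing it.

Use the same vector, promoter and tag throughout. First test the tag at each end of the full-length protein against an untagged version. GFP makes localisation easy, while FLAG or HA is better if bulk interferes. Build the deletions by inverse PCR or Gibson assembly and sequence each plasmid.

Include full-length protein, empty vector and, if one is known, an inactive point mutant in every experiment. A knockout background is best because endogenous protein can mask defects or pair with your fragments. Knockdown with resistant constructs is a good alternative, and simple overexpression will do if background activity is low.

Before running the panel, titrate the full-length plasmid and choose a dose below saturation, since excess protein hides partial defects. Make sure the assay can tell weak activity from empty vector. For transient transfection, start with about 50 to 500 ng per well of a 24-well plate, keep total DNA constant and assay at 24 to 48 hours. Run at least three independent experiments, checking size and abundance by western blot and localisation by microscopy. If expression varies widely, adjust the doses or use inducible stable lines.

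An inactive construct is only informative if it is expressed and reaches the right place, and even then it may be misfolded. Cuts inside a folded region can all leave remnants that disable the rest, so activity sometimes returns with a longer deletion. Before calling a region necessary, remove all of it, trying a few nearby boundaries, even if every shorter truncation was inactive. If it still looks necessary, test whether it is sufficient alone, then narrow it down with substitutions of conserved surface residues in the full-length protein.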